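**Choosing the harvest day for tuberculosis antibody studies in FcγR-humanized mice**

When testing human IgG against Mycobacterium tuberculosis in Fcγ receptor (FcγR)-humanized mice, it is natural to reuse the two-week harvest that works in wild-type C57BL/6 mice. The strains share a background, and specific antibody is still scarce that early. Yet untreated humanized mice carry fewer lung colony-forming units (CFU) than wild-type mice two weeks after aerosol infection with about 80 or 300 CFU of the Erdman strain. They catch up by four weeks, and the strains do not differ at six. In the spleen, the early gap appears at the low dose but not the high one.

The cause isn't established. Signaling through human FcγRs may briefly alter the early granulomatous response, although colony differences such as microbiota could also explain the gap. Either way, a lower control burden can leave less room to measure protection.

Harvesting at about day 21 works in humanized mice. Infect with about 18 CFU of Erdman, and give 50 μg of antibody intraperitoneally one day before and ten days after infection. On this schedule, the protective human IgG1 P1AM25 lowers lung CFU roughly tenfold, although not every antibody protects. Keep lungs as the primary outcome, since even P1AM25 shows no significant spleen protection at this time and some spleen counts are undetectable.

Concern about anti-human antibodies is a weak reason to harvest at two weeks. With weekly 200 μg injections of polyclonal human IgG, mouse anti-human titers roughly double after four to five weeks, which is later than a day 21 harvest.

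Two weeks remains a workable endpoint for testing mouse IgG2a in wild-type mice. In humanized mice, it isn't established that day 14 fails or that burdens have fully caught up by day 21. Don't assume that the gap is the same in other colonies or with other M. tuberculosis strains, or that the protection holds at larger inocula.

To check your own colony, put seven or eight untreated humanized mice and as many matched wild-type mice, co-housed if possible, through one aerosol run at your planned inoculum. Plate lungs at day 14 and see whether the humanized counts are high and consistent enough to reveal the reduction you expect.

Unless your own counts support day 14, harvest humanized mice at about day 21 instead of carrying over the wild-type date.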